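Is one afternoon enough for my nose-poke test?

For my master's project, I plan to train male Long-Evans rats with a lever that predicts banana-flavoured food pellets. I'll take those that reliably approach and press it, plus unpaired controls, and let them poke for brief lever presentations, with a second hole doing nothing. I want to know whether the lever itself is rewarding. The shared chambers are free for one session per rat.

Yes, one session is reasonable. About four daily tests are advisable when the lever predicts unsweetened ethanol, because male Long-Evans sign-trackers can then show their preference only in some later sessions. Yours predicts food, and food cues commonly reinforce poking within a single session, most strongly in lever-directed rats like yours.

Make active minus inactive pokes, paired versus unpaired, your planned comparison. Labs don't all get identical results, so inspect your own group estimates and confidence intervals on a plot. Go ahead and book the afternoon.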